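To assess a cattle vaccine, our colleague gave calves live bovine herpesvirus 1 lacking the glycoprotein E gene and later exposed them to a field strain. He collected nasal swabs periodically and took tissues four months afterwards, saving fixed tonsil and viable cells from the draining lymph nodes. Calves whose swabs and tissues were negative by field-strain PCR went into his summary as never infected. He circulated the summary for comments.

"Never infected" goes beyond these data. Virus could have replicated briefly between swabs and later been cleared or confined to unsampled sites. Glycoprotein E (gE) offers another way to look, since the vaccine cannot make it. Alongside routine gE serology, I recommend the following work.

1. Stimulate the node cells with overlapping gE peptides drawn strictly from the deleted region. Measure cytokine-positive T cells and subtract the percentage in medium alone.
2. Stain tonsil for gE, and score coded slides against uninfected, vaccine-only and challenge-only tissue. Complete step 1 even if nothing stains, because memory can persist after protein disappears, and latent herpesvirus is not expected to make gE.
3. Report confirmed field-strain shedders as overtly infected. Give calves with only reproducible traces their own category of probable controlled or cleared infection. Reserve "no evidence of infection" for calves negative on every valid test, and leave borderline cases indeterminate.

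This approach is borrowed from limited SIV evidence, so its performance in cattle needs checking. Vaccinated, unexposed calves will show how much background to expect. A positive trace would not establish that virus is still replicating.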